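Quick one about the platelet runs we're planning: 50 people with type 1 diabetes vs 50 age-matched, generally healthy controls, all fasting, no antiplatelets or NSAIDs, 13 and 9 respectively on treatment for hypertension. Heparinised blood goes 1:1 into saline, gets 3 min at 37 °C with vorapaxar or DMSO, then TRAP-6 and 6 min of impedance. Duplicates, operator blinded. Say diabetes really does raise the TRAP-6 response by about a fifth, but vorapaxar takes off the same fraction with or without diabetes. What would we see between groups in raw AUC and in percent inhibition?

Apart from diabetes, the clearest difference between these groups is treated hypertension, which could alter platelet reactivity through either the condition or its medication. The proportions are 26% and 18%, so only an eight-point imbalance fails to cancel. Even if treated hypertension shifted aggregation by a generous 20%, the group comparison would move by roughly 1.6%. Creating or erasing the diabetes effect would require an implausible change of a couple of hundred percent.

Platelet count and haematocrit also affect whole-blood impedance, but each donor's vorapaxar and DMSO samples share them, so their proportional effects cancel in percent inhibition. An additive background signal would not cancel. However, a background of 5% of the control response would separate the groups by less than one percentage point of inhibition.

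Raw AUC should therefore be about a fifth higher in diabetes with both DMSO and vorapaxar, while percent inhibition should be essentially the same. For illustration, 60% inhibition takes controls from 100 to 40 units and the diabetes group from 120 to 48. The absolute drop is larger in diabetes, 72 against 60, without any difference in drug sensitivity. If blockade is nearly complete, the residual gap may be too small to resolve.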